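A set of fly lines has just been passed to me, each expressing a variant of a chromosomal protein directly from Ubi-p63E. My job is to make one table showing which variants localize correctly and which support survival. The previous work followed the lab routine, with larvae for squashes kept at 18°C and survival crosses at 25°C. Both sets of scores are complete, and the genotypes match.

Joining the columns would assume equal protein levels, but the squash larvae may have carried more. Cooling can raise Ubi-driven protein even though it lowers GAL4/UAS output. That is known only for MSL1 with MSL2 at 86Fb, so my proteins need checking. I'll blot matched glands from independent rearings against twofold dilutions and take the ratio of normalized signals, 18°C over 25°C. Above all, I'll redo the decisive squashes at 25°C with copy-matched controls. A variant that localizes only when abundant shouldn't enter my table as normal.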